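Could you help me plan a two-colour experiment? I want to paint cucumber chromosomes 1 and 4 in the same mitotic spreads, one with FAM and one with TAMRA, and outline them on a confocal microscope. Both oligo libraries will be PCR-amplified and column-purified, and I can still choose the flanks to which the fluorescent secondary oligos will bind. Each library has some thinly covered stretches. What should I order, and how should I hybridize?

Order eight secondaries: for each colour, both flank sequences and both reverse complements, all labelled at both ends. Each double-stranded library offers four binding sequences, so the obvious choice of one secondary per flank sacrifices signal. On cucumber mitotic chromosomes, four per probe give brighter paint and more detail in thin stretches, even though some complements anneal in solution. The painting is comparable to single-stranded probes with two, so skip strand preparation.

Give each library its own two 35-nt non-genomic flanks around the 42-nt genomic segments, with 20-nt primer sites outside them. Amplify with unlabelled outer primers, reamplify with FAM- or TAMRA-labelled 20-nt flank primers, and column-purify. Make the secondaries 33-mers lacking the 2 nt closest to the genomic segment, match their dye to their library, and premix at 10 μM.

For each slide, combine 10 μL deionized formamide, 2 μL 2× SSC, 1 μL pooled probe, 1 μL of the eight-secondary mix and 4 μL 50% dextran sulphate. Denature it all together, hybridize overnight at 37 °C, wash normally and image both channels.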